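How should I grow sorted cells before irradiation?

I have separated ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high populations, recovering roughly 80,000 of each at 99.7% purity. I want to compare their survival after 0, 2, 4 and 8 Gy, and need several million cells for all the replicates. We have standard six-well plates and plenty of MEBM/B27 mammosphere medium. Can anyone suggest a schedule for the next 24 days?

Best answer: Keep the plates, but use complete medium with 10% serum for both populations. They can retain their identities in it for roughly a month.

Mammosphere medium enriches stem-like cells in suspension largely because the other cells die. That does not mean it holds them in that state. On standard plastic, it lets your stem-like cells generate CD44-low/CD24-high epithelial cells within a fortnight, however clean the sort, and you should expect to lose the sorted non-stem population.

1. Begin with fractions more than 99.5% pure, as yours are.
2. Plate each in DMEM:F12 (1:1) containing 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. You can include penicillin/streptomycin, but add 1 µg/mL puromycin only if your line is resistant.
3. Count cells at each passage and choose densities and split intervals for each population separately. There is no established optimum.
4. Repeat the CD44/CD24 stain every week and on irradiation day, setting gates with the parental line. The stem-like culture should stay mesenchymal, vimentin-positive and cytokeratin-14-negative. Epithelial islands or increasing CD24 indicate drift, so look at the medium before booking another sort.
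5. Seed a separate aliquot at 5,000 cells per well in ultralow-attachment 96-well plates. After seven days, dissociate and reseed. Expect new spheres from the stem-like population and only tiny clumps from the other.

This advice rests on limited work in one model, and experience elsewhere is mixed. Serum itself is not proven to be responsible, since the media differ in several ingredients, and other serum-free options such as MEGM with pituitary extract might work. To check your own line or another formulation, grow both fractions in each candidate for 14 days and compare viability, markers and morphology.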